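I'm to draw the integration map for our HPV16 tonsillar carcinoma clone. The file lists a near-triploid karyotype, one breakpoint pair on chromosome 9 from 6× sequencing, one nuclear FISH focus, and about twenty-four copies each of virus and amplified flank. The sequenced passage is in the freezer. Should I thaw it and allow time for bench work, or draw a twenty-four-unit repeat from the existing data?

The drawing would turn a genome-wide tally into the length of one structure, simply because it's the only structure known. Yet structures aren't equally easy to discover. One that repeats its boundaries announces itself many times, while one with only two ends can be large and barely leave a trace.

My chromosome 9 array is the first sort. A virus-only tandem array would be the second, and could probably pass unseen at 6×, with its FISH signal faint or merged. I would then draw too many units and omit an entire array. The agreement between two rough depth estimates leaves room for that.

I'll thaw the cells, since one breakpoint pair, one focus and matching numbers don't put every copy in one array. After checking for episomes with a non-cutting enzyme, I'll blot a single-cutter digest with a viral probe. A 7.9 kb band would indicate head-to-tail copies, and the junction bands' share times twenty-four will estimate the alternating ones. I'll also comb DNA for fiber-FISH with viral and flanking probes, and classify about a hundred virus-positive fibers, including those with no flank. Because fibers break, I'll size the alternating array from the highest counts, and compare that with the blot before drawing.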